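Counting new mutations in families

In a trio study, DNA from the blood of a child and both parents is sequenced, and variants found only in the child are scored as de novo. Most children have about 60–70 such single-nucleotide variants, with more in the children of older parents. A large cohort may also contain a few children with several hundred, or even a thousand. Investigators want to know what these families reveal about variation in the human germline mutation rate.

Begin by plotting each such child's calls along the chromosomes. True hypermutation scatters them throughout the genome. A single dense cluster suggests that they were inherited.

The reason lies in the parent's blood. When a clone carrying a deletion takes over, alleles on the deleted haplotype almost disappear from the reads, although the germline still transmits them. The child is truly heterozygous, so allele fractions near 0.5 and successful validation offer no protection. The parent's remaining copy can also satisfy depth filters.

Within a cluster, calculate each parent's ratio of heterozygous to homozygous genotypes and compare it with other samples. Look for one parent with both depleted heterozygosity and occasional reads carrying the child's alleles. Reduced depth supports deletion, but normal depth leaves copy-neutral loss possible. In doubtful cases, test another tissue from that parent, which should be heterozygous.

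Then mask the region and recount. If the remainder suits the parents' ages, there is no evidence of a raised germline rate. Exclude such trios and refit the age model, since their counts can conceal real outliers.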